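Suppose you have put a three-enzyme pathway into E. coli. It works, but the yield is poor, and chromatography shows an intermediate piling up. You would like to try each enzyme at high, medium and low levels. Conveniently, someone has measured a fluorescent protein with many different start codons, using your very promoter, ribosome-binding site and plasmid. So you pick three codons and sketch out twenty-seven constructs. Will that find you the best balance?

Those numbers were all measured with a different coding sequence after the codon. The ribosome meets both sides of a start site, and changing the gene can alter mRNA folding or supply another start nearby. Expect shifts of severalfold, up or down. Even the canonical starts can change places, and a codon that looked dead may work well. Your twenty-seven constructs could miss the levels you need.

So let your own genes tell you. First, read the opening codons of each for other in-frame starts, since these could keep expression going whatever you substitute.

Second, and this is the step that matters most, put N at all three start positions in your primers. Do it for every gene together, join the pieces by Golden Gate assembly, and sequence the pool to see that the four bases are evenly represented.

Third, decide how many colonies to examine. Your chance of finding something acceptable is 1 − (1 − f)^n, where f is the acceptable fraction and n is the colony count. Three genes give 262,144 combinations, but you only need a good one. If one in a thousand will do, three thousand colonies give you about 95%. Many may be inactive, so sort them first by color or another cheap signal.

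Fourth, measure product, intermediates and biomass against the starting strain. A buildup suggests that the next enzyme is limiting. If a winner has no conventional starts, keep it.

Fifth, sequence the winners, build them afresh and test again. Measure protein before telling me that you turned anything down, because in an operon, losing the standard start can accompany more protein from unchanged mRNA.

The evidence here covers only a handful of genes, and we don't know whether full randomization beats smaller pools. If assays are scarce, take the standard start and its nine single-base variants, and rank them on your gene.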